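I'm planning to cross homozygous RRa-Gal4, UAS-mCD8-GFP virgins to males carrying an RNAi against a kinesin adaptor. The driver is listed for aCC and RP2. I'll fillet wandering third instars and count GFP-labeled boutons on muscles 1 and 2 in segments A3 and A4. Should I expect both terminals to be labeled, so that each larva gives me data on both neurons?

Expect essentially only aCC, on muscle 1. Your offspring inherit one driver-GFP chromosome, and third instar RP2 shows up with two. The RNAi may therefore barely reach RP2, although missing GFP doesn't exclude weak or earlier expression. Results differ between labs, so stain one-copy and two-copy larvae side by side and compare them at identical settings. Keep your cross for aCC, and use two copies of the whole chromosome to see RP2. Before scoring RP2, confirm knockdown in that neuron. If there is none, try two driver copies first and test the knockdown again.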